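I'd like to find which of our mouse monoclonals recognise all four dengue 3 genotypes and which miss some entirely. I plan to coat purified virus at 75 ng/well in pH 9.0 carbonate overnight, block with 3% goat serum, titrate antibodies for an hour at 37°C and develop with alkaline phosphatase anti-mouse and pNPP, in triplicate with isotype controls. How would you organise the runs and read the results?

I'd put all four genotypes on the same plate for each antibody and classify by the whole titration curve. An antibody with clear, dose-dependent binding to all four is broadly reactive, while one that stays at isotype background on a genotype, despite saturating on another, misses that virus.

For the runs, I'd use about eight fourfold dilutions starting near 10 µg/mL. Four viruses in triplicate then fill one plate, with matched isotype and conjugate-only controls on a companion plate developed alongside it. Keep the pNPP time fixed, subtract background, and repeat on another day.

Could one virus just coat less well and look like a miss? These are purified, closely related particles applied at equal mass in the same buffer, so I'd expect modest differences in coating. Those would change the height of a curve, but turning a strong signal into a flat line would take an almost complete coating failure. That would also affect every antibody on that virus, so any panel member that binds it well shows that the antigen is there. For your yes-or-no question, unequal coating shouldn't change the calls.

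I'd report a table of antibodies against genotypes, scored as binding, weak or undetectable. A lower plateau or a shifted curve still counts as recognition. The antibodies positive in all four columns are your broad set, and those with reproducibly flat curves in some columns are your genotype-restricted set.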